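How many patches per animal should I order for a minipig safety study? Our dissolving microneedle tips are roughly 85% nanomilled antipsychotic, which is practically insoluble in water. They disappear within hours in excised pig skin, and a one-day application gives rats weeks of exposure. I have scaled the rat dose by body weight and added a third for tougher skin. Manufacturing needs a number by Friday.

Best answer: That number depends on wear time, which you need to establish in live minipigs first. Tips like yours can take days to dissolve there, probably because less water reaches them than in soaked explants or thin rat skin. Removal after one day may pull out nearly the whole dose, and extra patches won't fix that.

Pilot 24 hours, 48 hours and something longer, since evidence across formulations is thin. Take the shortest tolerated wear at which tips are gone, leftover drug plateaus and plasma levels persist after removal. Calculate your order from that exposure.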